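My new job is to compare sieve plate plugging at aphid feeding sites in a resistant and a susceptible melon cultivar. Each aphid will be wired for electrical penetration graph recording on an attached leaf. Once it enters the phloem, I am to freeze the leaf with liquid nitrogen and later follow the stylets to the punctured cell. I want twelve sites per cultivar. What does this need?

Everything depends on the stylets staying in the leaf. My instinct is to pour onto the aphid, but stylets reportedly remain embedded more often when the nitrogen lands on the opposite face. Even that is said to succeed only once in two or three tries, so I need at least 24 to 36 freezes per cultivar before dissection losses.

I'll strap the leaf to a holder that also carries the wire, then turn it before freezing so that the aphid hangs underneath. The nitrogen goes under vacuum for several minutes until solid. I release the vacuum to liquefy it, pour on the upper face within about 15 seconds, and cover the leaf with powdered dry ice.

I mustn't discard leaves without aphids, since the body apparently often snaps off even in good freezes. Each excised leaf gets 95% ethanol for at least two days at −78.5 °C and at least one at −20 °C. After slow warming, I'll search the feeding side in ethanol under a stereomicroscope with transmitted light.

I'll build the holder first and book 45 freezes per cultivar.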